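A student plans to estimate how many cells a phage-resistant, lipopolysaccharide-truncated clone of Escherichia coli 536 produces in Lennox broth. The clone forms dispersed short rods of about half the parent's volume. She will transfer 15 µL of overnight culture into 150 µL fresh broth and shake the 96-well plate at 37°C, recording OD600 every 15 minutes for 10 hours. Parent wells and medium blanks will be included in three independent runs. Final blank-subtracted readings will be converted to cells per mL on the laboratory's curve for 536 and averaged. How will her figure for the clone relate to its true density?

The conversion assumes that a clone cell contributes as much to OD600 as a parent cell. Optical density measures light scattered out of the beam, and for bacteria of this size it follows total biomass much more closely than cell number. The laboratory's curve therefore has the parent's cell size built into it. A rod of half the volume contributes roughly half as much turbidity, so about twice as many are needed to give the same reading. Blank subtraction and averaging leave this bias intact.

The truncated lipopolysaccharide could also alter scattering directly. However, the lost sugars are a small share of the cell's dry mass, and they would have to increase scattering per cell about twofold to offset the size difference. That is implausible. Rough mutants can distort readings substantially by clumping, but this clone is dispersed.

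A further concern is that a ten-hour culture may be dense enough for the reading to lose linearity, and that 165 µL in a well has a shorter light path than a standard cuvette. This matters if the curve came from another instrument or does not cover the final readings. The parent wells can reveal such an error if their cells are counted, but correcting it would not remove the size bias.

Her figure will underestimate the clone's true density, probably coming to roughly half of it. The exact factor depends on shape and on whether the size difference persists at ten hours, since both strains shrink on entering stationary phase. If clone and parent reach the same OD, she will report equal numbers when the clone actually has about twice as many cells. She should build a separate curve for the clone, using the same reader, volume and growth stage, against chamber or flow cytometry counts, or simply count the final cultures directly.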